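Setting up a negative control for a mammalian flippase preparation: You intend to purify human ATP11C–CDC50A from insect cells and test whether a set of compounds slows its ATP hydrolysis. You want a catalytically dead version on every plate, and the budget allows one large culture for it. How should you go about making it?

A hastily chosen control could read low while containing hardly any flippase. Mutating the phosphorylated aspartate severely cuts the yield of both subunits in yeast-overexpressed Drs2p–Cdc50p, while mutating the DGET glutamate does not. Treat this as a risk to check for ATP11C.

Make both mutants, Asp-to-Asn and Glu-to-Gln. Express two or three sequence-verified clones of each beside wild type at small scale, and blot equal membrane protein for ATP11C and CDC50A. If only the aspartate version is consistently weak, advance the glutamate version. Spend the large culture on a mutant whose pilot purification confirms inactivity and good recovery of both subunits.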